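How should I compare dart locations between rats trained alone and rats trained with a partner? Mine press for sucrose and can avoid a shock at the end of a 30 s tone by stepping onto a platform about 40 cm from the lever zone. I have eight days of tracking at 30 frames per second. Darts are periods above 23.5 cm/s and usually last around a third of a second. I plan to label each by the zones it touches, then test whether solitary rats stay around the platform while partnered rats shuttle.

A third of a second near your threshold covers about 8 cm, and your zones are 40 cm apart. Even at twice that speed, a typical dart could not touch both. You may be detecting just the fastest piece of a longer run, so a rat that leaves the lever slowly and rushes onto the platform would count as having stayed around the platform.

The fix is to label the surrounding trajectory as well.

First, merge detections less than about 0.8 s apart and calculate dart number, speed and duration. Then take 30 extra frames before each onset and 30 after each offset, giving one second per side. Assign platform, lever, both or neither to the original dart and again to this longer path. Plot the three portions in different colors, and look especially at platform-only darts that turn into "both."

Nobody can promise how many will change, and the support for one second in particular is thin. Check when speed around your darts settles to baseline, compare with the videos, and try half and double your final margin. Because longer paths naturally enter more zones, also label non-dart windows of the same length, matched on rat, tone period and starting zone. Flag anything overlapping a shock or another dart.

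Now fit this multilevel multinomial model once per window: log[P(category)/P(neither)] = group × day + rat-specific intercept and day slope. Base your contrasts on predicted probabilities, since the coefficients can be misleading if either group has few "neither" events.

Publish both versions. If a platform-only difference disappears with the longer paths, it may concern where rats move fastest, and it does not show that one group stays put. Use the sequence of zone entries if you want to claim runs toward safety. Also make sure the groups had matching chambers and platforms before attributing anything to the partner.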